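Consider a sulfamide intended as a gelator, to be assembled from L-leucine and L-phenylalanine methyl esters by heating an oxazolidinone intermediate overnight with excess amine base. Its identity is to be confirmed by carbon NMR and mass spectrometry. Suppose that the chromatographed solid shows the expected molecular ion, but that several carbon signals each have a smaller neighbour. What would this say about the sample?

Closely paired signals with a single mass can arise when a sample contains two diastereomers. They have the same formula and slightly different chemical shifts, and they may travel together on silica. The oxazolidinone route can give such mixtures for aspartate–glutamate and glutamate–glutamate sulfamides. For leucine and phenylalanine this is a risk to check, and the correct mass does nothing to exclude it. Writing the signals off as an impurity could mean studying the gelation of a mixture.

Proceed as follows.

1. Record NMR spectra or HPLC traces of both crude and purified material, since purification can alter the ratio.
2. Prepare a reference with one partner inverted, for example from D-leucine ester and L-phenylalanine ester.
3. Spike it into the sample, and confirm that the method resolves the two diastereomers. Growth of the minor signals identifies the epimer. If the reference appears separately from both sets, look for another impurity or for rotamers.
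4. If the epimer is present, check the enantiopurity of both starting esters.
5. Measure the epimer fraction early and late in the heating, and after any deprotection. Hot base may epimerize the α-carbons, but the mixture could also come from the starting materials or another step. A rise implicates the step in which it occurs, whereas a constant fraction points further back.

If enantiopure esters still give a mixture, the first thing to try is the complete sulfamoyl chloride route used for the acidic amino acids. Reflux one ester hydrochloride with sulfuryl chloride in acetonitrile for 24 hours without base, and isolate the crude chloride. Combine it with the second ester hydrochloride in dichloromethane, cool in ice, add triethylamine and stir for 30 minutes at room temperature. Wash and chromatograph, and perform any LiOH hydrolysis at room temperature. Measure the ratio again, and adopt whichever route gives a single diastereomer by the validated method.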